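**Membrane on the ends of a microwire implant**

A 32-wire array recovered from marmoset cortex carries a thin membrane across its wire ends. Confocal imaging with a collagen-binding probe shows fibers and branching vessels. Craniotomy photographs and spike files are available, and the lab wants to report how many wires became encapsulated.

Native pia contains collagen and can carry its vessel pattern with it when pulled out on an implant. Staining alone therefore cannot establish encapsulation. Trace the vessels facing the wire ends, mirror them, and align them with the pre-implant surface photograph. Agreement indicates pia, though evidence for the test is sparse, so confirm that rotated alignments fit worse. On matched wires, large spikes, including late ones, favor displacement during removal over failed penetration. Poor recordings decide neither way. Leave pia out of the count and assess coexisting scar separately.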